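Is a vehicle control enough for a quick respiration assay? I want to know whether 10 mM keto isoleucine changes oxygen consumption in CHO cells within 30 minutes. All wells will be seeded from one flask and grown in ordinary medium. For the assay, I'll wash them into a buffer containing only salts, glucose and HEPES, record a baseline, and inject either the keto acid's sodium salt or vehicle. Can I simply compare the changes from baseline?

Your buffer's ingredient list settles an important point, because it contains no riboflavin. In complete CHO medium, keto isoleucine can lower that vitamin even in a refrigerated bottle without cells. Treated and control cultures may then receive different amounts, which is why people making that comparison should measure it in each finished medium.

Your buffer supplies no riboflavin for either group to lose. The cells also share a growth history and first meet the keto acid at injection, so they start with comparable vitamin stores. The usual vehicle comparison is appropriate, and you can run it as follows.

1. Dissolve the keto isoleucine in assay buffer and adjust it to the buffer's pH. Prepare a vehicle with sodium chloride to match the added sodium, and check that the osmolalities are similar.

2. Assign treatments across the plate at random. Include cell-free wells for each injection solution so that you can subtract background.

3. Wash all wells identically and give them the same equilibration time at assay temperature.

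4. Record several baseline readings, inject equal volumes, and follow oxygen consumption for your 30 minutes. Choose the interval you will average before looking at the traces.

5. After background subtraction, divide each well's rate after injection by its own baseline rate. The treatment effect is the mean ratio for keto isoleucine minus the mean ratio for vehicle. This allows for drift and for the disturbance of injection.

6. Repeat with independent cultures on separate days, and calculate the uncertainty from those repeats. Wells on one plate are technical replicates.

You have no reason to add a riboflavin assay or a vitamin-restored group to this design. Go ahead with the vehicle control, and report the difference as the acute effect of keto isoleucine on respiration in this buffer.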